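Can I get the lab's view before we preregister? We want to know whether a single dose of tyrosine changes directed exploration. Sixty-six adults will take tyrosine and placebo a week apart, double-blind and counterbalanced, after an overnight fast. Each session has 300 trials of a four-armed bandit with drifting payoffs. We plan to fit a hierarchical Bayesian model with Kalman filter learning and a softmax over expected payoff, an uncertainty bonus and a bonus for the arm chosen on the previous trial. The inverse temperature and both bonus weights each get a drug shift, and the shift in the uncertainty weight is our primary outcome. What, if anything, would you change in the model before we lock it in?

The primary outcome is a shift in the uncertainty weight, so I need to know what else could move that weight. In a Kalman filter, an arm's uncertainty falls when it is sampled and grows while it is ignored. The uncertainty term is therefore largely a record of how recently and how often each arm was chosen.

The model allows for repetition, but only from the previous trial. If people also favour arms chosen two, three or five trials ago, that habit has no parameter of its own. Those arms have low uncertainty, so the fit can express the habit as a more negative uncertainty weight. An effect of tyrosine on persistence could then appear as a change in directed exploration, or conceal one. The crossover removes stable individual habits from the comparison, but not habits altered by the drug.

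Other concerns look less serious. A change in choice randomness already has somewhere to go through the inverse temperature shift. A week is ample washout for tyrosine, counterbalancing handles average practice effects, and fasting standardises competition from dietary amino acids. Learning may not be exactly Kalman-like, but freeing every learning parameter would blur the uncertainty estimate without a specific reason. Sixty-six people with 600 trials each is a reasonable basis for hierarchical estimation.

A gradually fading choice history would give longer habits their own term. It will correlate with uncertainty and may widen the primary interval, but that would reflect real ambiguity. It also reduces to the current model if memory lasts only one trial.

I would replace the previous-choice bonus with an exponentially decaying choice trace, give its weight and decay rate drug shifts, and preregister that as the primary model. Before locking it, I would run one recovery simulation at the planned sample size, checking that drug effects on persistence and uncertainty can be told apart. I am fairly confident the change is worthwhile, although contamination remains only a risk.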